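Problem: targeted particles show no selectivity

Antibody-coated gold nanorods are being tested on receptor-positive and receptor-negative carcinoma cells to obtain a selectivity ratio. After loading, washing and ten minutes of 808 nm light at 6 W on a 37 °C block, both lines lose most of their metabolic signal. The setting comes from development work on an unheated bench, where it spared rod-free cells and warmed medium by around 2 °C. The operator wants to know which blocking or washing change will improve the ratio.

Suspect the laser power first. Cells at 37 °C may tolerate only a third to a fifth of what they withstand at room temperature. Here the limit could be about 1.2–2 W, and better washing cannot rescue cells killed by the beam alone.

The small bench rise does not rule this out, although a thermal dose computed from it looks harmless. The block starts cells about 15 °C closer to the damaging range of 41–45 °C, and the illuminated layer may be hotter than the probe reports.

1. Plate each line without rods, using the assay's plate type and volume, and equilibrate on the block.
2. Irradiate for ten minutes at 0, 0.6, 1.2, 1.8, 2.4 and 3 W. Beginning at a tenth of the old setting matters, because a series beginning at 2 W may harm every exposed well.
3. Read metabolic signal 24 hours later. Subtract the blank and divide by the blank-subtracted signal of unexposed wells kept on the block equally long.
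4. Count cells and stain for death. A depleted well may contain no visibly dead cells.
5. Adopt a power below the point where the more sensitive line starts to decline. Require at least 90% viability in three independent runs, and go lower if nothing passes.
6. Establish a rod concentration that is nontoxic without light, then load both lines and wash away unbound rods.
7. Repeat the assay with untreated, light-only, rod-only and rod-plus-light wells. Calculate selectivity only when the first three groups remain healthy. If receptor-negative cells still die with rods plus light, investigate blocking and washing.
8. Log the starting temperature and the power divided by beam area.

The size of this drop is supported by few cell lines, and its cause is unsettled. Rely on your own curve, and repeat it after changing the beam, heater or exposure time.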